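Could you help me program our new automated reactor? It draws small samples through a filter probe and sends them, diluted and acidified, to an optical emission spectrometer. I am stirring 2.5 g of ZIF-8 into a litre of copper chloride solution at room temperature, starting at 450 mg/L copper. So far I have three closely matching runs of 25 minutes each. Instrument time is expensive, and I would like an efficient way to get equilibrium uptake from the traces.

Most people would first fit the short traces to the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, where q is uptake at time t, k is a rate constant and qₑ is equilibrium uptake. However, that equation can only rise, whereas ZIF-8 can give back copper it has captured, even when the powder is in excess. Weak binding and framework collapse are the likely reasons. Your runs may all end near a reproducible peak, with the true plateau roughly a fifth to a quarter below the half-hour uptake. Not every laboratory sees this, so test for it in your reactor.

1. Above all, extend the runs. Program withdrawals at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours, in triplicate. To save instrument time, store the acidified filtrates and measure them together.

2. Correct for dilution and compute q = (C₀ − Cₜ)V/m. Here C₀ and Cₜ are the starting and sampled concentrations, V is the liquid volume and m is the mass originally added. Keep total withdrawals small. The quantity C₀V/m tells you only the most that could be removed.

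3. Inspect the concentration traces before modelling them. If copper bottoms out and then climbs by more than the scatter between runs, the solid is releasing it.

4. Average the late uptake values once several in a row agree within error, running longer if they still drift. Quote any maximum separately as transient.

5. Set aside the fitted parameters if uptake falls. A bend in t/q against t is another warning.

6. Recover and weigh the solid, compare its diffraction pattern with that of unused powder, and digest a weighed portion. Balance copper and zinc against the liquid. If a new phase has formed, your plateau describes that material.

Compare your answer only with values obtained at similar contact times and copper-to-sorbent ratios.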